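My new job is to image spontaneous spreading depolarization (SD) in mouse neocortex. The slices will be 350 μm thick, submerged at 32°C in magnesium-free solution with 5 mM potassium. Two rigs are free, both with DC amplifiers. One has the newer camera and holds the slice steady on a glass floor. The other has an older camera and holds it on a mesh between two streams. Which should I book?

It looks like a choice about pictures, but the rigs also keep the tissue differently, and I am depending on that tissue to generate the event. When something has to build to a threshold unaided, the conditions that sustain the sample can govern whether it happens at all. Identical solutions don't guarantee identical yields.

On glass, fresh solution reaches only the top face. If that matters here, I could collect beautiful films of very little and decide that neocortex is reluctant to produce SD.

I know that it matters in hippocampus, where species and chamber largely control the response to this solution. Mouse slices give SD in roughly 80% of cases with flow on both faces and 20% with flow on one, probably owing to oxygen supply. Submerged rat slices mostly give seizure-like events and hardly any SD even with both streams. I can't assume those numbers for neocortex, so the advantage of the mesh is only a suspicion.

It is enough to make me book the second rig and run a pilot. I'll use 5–7 mL/min, watch each slice for a full hour, and require both a large DC shift and a travelling optical wave. Alternating slices from each mouse between two-sided and top-only flow should show whether the chamber matters. I'll also run mouse hippocampal slices with two-sided flow, recorded in CA3, as a positive control. Then I'll size the main series from my own neocortical rate.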